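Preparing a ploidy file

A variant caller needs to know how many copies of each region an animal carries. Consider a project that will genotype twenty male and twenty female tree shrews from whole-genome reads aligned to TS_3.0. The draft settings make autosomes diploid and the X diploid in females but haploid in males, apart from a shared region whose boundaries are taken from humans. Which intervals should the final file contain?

Derive the intervals from local DNA depth. TS_3.0 names no Y but holds megabase-scale male-only sequence, likely misassembled Y, so the draft would assign females two copies of DNA they lack.

Normalise window depths to each animal's autosomes, including uncovered positions, and divide female by male means. Two fits X-specific sequence, and one fits autosomal or pseudoautosomal sequence. Begin by treating values under about 0.3 as candidate Y, recognising that some Y scores higher. Confirm candidates with male-specific PCR, then omit misplaced blocks from the X and autosomal intervals.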